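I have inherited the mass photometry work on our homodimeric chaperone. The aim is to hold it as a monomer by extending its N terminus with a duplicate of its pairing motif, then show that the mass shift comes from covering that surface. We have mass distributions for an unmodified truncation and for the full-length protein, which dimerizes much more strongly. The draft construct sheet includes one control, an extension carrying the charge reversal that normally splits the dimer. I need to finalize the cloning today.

What would I conclude if the charge-reversed extension also gave monomers? I would be tempted to blame the fusion, and I could be wrong. In the ordinary mutant, both subunits carry the defect. Here only the extension does, and it is tied next to a healthy site.

I can estimate the open fraction as 1/(1 + C/K), with C the extension's effective concentration and K its dissociation constant when free. Supposing C is 10 mM, moving K from 10 µM to 1 mM still leaves roughly 90% of sites covered. Nor can I count on the full-length protein to evict it. Whatever makes that form bind a partner well may make it bind an imitation well.

So this is my order of work.

1. I will choose a flexible linker long enough for the motif to dock in its native orientation.
2. I will give the control slot to a scramble, with identical linker and composition and the main contact residues out of register. The charge reversal is optional and counts as a weaker competitor unless it proves inert.
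3. I will measure unmodified, native-extension and scrambled proteins in the same buffer at one concentration, chosen so that the unmodified protein shows a clear dimer peak.
4. I will repeat that set for each protein form and whenever the salt or nucleotide changes. Passing on the truncation does not clear a control for the full-length protein.
5. I will accept a specific block if the native extension depletes dimers and the scramble gives the unmodified dimer fraction. Monomers from the charge reversal would then suggest leftover binding.
6. If the scramble depletes dimers, I will make a different scramble and a linker-only construct. Normal pairing in both would suggest accidental binding by the first scramble, while disruption in both would point to the fusion itself.

This reasoning comes from activity assays on one enzyme, where leftover binding was only inferred. Titrating free mutant peptide against our chaperone would be a way to look for it directly.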